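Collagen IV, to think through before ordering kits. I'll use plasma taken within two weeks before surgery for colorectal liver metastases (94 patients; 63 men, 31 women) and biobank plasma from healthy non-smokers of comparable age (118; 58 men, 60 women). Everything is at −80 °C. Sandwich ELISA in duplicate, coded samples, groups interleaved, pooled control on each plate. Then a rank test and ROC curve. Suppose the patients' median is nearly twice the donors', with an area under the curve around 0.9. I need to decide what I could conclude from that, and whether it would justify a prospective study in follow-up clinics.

I'll start with where the signal comes from. Circulating collagen IV is released by basement membrane turnover, plausibly including the stroma around liver metastases. But injured liver releases it too, and impaired hepatic clearance can raise it. Preoperative chemotherapy, steatosis or fibrosis could therefore supply a meaningful part of the excess. That leaves the group difference real but limits what I can attribute to tumour, so I'll compare treated with untreated patients and look at liver tests and tumour burden.

Could sex explain it? Men make up 67% of patients and 49% of donors, a gap of 18 percentage points. Even if men had double the female level, that would raise the patients' mean by only about 12%. Any real sex difference is probably much smaller, and it couldn't plausibly give a near doubling with an area of 0.9. A comparison within each sex will confirm this cheaply.

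Next the protein passes through the tube, freezer and plate. Interleaving, coding and the pooled control deal with assay drift, but not with differences in collection. To explain my result, biobank samples would have to lose nearly half their immunoreactivity, which seems unlikely for this fairly stable protein at −80 °C. I'll still check that the anticoagulant matches and whether levels track storage time.

I could conclude that plasma collagen IV is substantially higher in patients awaiting resection of colorectal liver metastases and separates them well from healthy donors. That would justify a prospective study, so I'll order the kits. It wouldn't establish tumour specificity or early detection, and I'd expect a lower area in clinics, where recurrences are smaller and recurrence-free patients have also had surgery and chemotherapy. That study should take serial samples, judge them against imaging, set its own cutoff and ask whether collagen IV adds anything to CEA.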